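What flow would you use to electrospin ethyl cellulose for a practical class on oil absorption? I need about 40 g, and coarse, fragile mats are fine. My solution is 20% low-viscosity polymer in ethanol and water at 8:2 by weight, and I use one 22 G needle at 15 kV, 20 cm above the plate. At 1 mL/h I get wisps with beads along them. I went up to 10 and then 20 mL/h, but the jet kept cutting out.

Aim for 100–150 mL/h with the needle you already have. Your faster attempts fell within an unstable band that this solution can come out of at higher flow. Returning to a trickle would give you roughly a hundredth of the output and let the tip dry shut.

Use a fume hood, ground the plate, and make sure the pump will not stall. Step through 30, 60, 100, and 150 mL/h, even if the first two stutter. When the cone pulls back out of sight and a continuous jet leaves the opening, keep running. You might expect a puddle, but you should get porous fibers several microns across, with no beads and better uniformity than your wisps. Ethanol leaving the jet may make the polymer solidify before all the solvent is gone.

Gather ten minutes of material per setting, dry it under vacuum, weigh it, and inspect it by electron microscopy. Take the highest flow that gives steady spinning and separate, bead-free fibers on repeat runs. That check matters because the evidence for this range is narrow. If it holds on your equipment, allow about two hours of spinning for the class.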